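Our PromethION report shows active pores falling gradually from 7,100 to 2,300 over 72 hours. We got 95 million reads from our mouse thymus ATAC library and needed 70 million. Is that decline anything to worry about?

No, that's normal wear. Pores gradually block or stop working during any run, and having about a third still active after 72 hours is a healthy result. You also beat your target by about 35%, so I'd keep the same prep and loading amount next time. The pattern to worry about is a steep drop in the first few hours together with poor yield.

Go ahead with alignment and the usual ATAC checks of mapping rate, duplication and TSS enrichment, and keep this report as a baseline for future runs.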